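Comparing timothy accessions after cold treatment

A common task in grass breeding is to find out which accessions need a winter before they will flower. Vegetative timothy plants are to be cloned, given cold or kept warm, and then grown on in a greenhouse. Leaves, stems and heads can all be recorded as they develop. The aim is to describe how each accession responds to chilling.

Base the description on heading. The cereal test of fewer leaves after chilling misclassifies these plants, because their final leaf number usually changes little even where cold strongly promotes flowering. Grow chilled and unchilled plants together in 16 h days and report that photoperiod, since 12 h stops flowering and 20 h can mask a cold requirement. Call an accession cold-requiring if only chilled plants head, and facultative if cold advances or increases heading. Reserve the term unresponsive for those that head just as quickly and fully without cold in repeated runs.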